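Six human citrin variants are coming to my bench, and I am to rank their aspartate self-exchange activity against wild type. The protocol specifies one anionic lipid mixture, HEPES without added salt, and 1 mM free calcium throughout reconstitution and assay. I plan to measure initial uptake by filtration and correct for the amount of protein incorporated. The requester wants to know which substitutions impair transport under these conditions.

Citrin, charged liposomes and salt-free buffer make me pause, because that combination can give misleading calcium results. If calcium is chelated with nothing to take its place, uptake can disappear. Putting it back can then resemble regulation even in a protein with no sensor. For a test of calcium dependence, I would keep magnesium on both sides.

Looking over this protocol, though, I see that calcium stays at 1 mM for every sample. Nothing is chelated away, and wild type and all six variants get the same supply of divalent cation. A difference between them cannot come from one sample having lost that supply. There is no missing calcium for magnesium to replace.

The request is also limited to relative transport activity, so I will not be drawing conclusions about how the sensor works. I'll subtract the background from protein-free liposomes, divide each initial rate by incorporated protein, and express it as a fraction of wild type. I will run the ranking in the specified buffer.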